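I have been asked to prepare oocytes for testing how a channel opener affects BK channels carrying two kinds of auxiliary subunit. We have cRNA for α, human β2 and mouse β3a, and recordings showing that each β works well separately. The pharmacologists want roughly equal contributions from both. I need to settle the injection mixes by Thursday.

Equal amounts would give me essentially β2 currents. Mouse β3a's good expression alone and faster inactivation won't rescue it, because β2 has roughly a fourfold or greater advantage when they compete. I'll keep β2:α near 1:1 and try β3a at 4, 8, 12 and 24 times β2, using the same stocks and oocyte batch. Then I'll fit all the trypsin time courses for removal of inactivation together, writing the effective β2 fraction as p = sQ2/(sQ2 + Q3), with injected amounts Q and one shared advantage s. My balanced mix is Q3/Q2 = s.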